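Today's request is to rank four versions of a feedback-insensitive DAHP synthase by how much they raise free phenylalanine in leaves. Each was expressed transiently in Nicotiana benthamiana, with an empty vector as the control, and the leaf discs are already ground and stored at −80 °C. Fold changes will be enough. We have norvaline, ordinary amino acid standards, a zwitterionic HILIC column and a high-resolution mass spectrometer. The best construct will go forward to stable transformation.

What else will these constructs raise? The obvious candidate is arogenate, the immediate precursor of phenylalanine. An unbuffered workup turns roughly half of it into phenylalanine, so I could end up choosing the construct that merely piles up the most precursor. A spike recovery would look fine, because it tests whether phenylalanine disappears and says nothing about its formation. Buffering at pH 10 should hold conversion to a few percent. For fold changes I can manage without labelled arogenate.

Each 30–40 mg portion gets 400 µL of 2:1 methanol:chloroform with 25 µM norvaline and sits on ice for an hour. I clear it at 20,000 × g for 5 minutes at 4 °C. Then comes the step that matters most: 175 µL of supernatant receives 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol, pH 10. I vortex for 5 minutes, repeat the spin and lyophilise no more than 250 µL of the top layer. The residue goes into 100 µL of 80% methanol containing 1 mM NaOH, which keeps it alkaline until injection.

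The HILIC gradient will be acetonitrile/water with 5 mM ammonium acetate and 0.2% acetic acid. It has to pull the two compounds apart, because surviving arogenate produces phenylalanine ions in the instrument and fragment spectra cannot distinguish the two. In the negative-mode trace at m/z 164.071, I will assign phenylalanine by its standard's retention time and integrate the later arogenate peak separately, normalising both to norvaline and tissue weight.

I do not know how large the error is in this species. The figure of up to sixfold rests on limited Arabidopsis evidence. I will therefore take a second aliquot of each supernatant through with water and no NaOH. If it shows more phenylalanine and less arogenate, conversion is occurring. Either way, my ranking will come from the alkaline aliquots.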